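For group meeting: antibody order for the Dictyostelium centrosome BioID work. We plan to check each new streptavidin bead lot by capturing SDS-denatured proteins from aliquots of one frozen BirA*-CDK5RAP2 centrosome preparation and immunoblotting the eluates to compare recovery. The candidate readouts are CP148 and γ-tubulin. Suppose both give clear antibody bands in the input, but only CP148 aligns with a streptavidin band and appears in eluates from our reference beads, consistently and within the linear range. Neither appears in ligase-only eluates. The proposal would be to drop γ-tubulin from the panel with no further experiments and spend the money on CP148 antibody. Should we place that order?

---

What does this readout have to do? It has to show whether a new bead lot recovers biotinylated protein as well as the reference lot. I need one reliable captured protein for that. I don't need a map of the centrosome.

Could CP148 be a false signal? Alignment with a streptavidin band is weak evidence alone, since unrelated proteins can run together. But the antibody also finds CP148 in the eluate. Could it be riding on a biotinylated partner? SDS denaturation makes that unlikely. Could it just stick to the beads? Its absence from ligase-only eluates argues against that.

Does the missing γ-tubulin worry me? The input band shows that the protein is present and the antibody works. It may lie beyond the ligase's reach or expose few usable lysines. So I wouldn't conclude that it has no association with CDK5RAP2. But nobody is making that claim. A protein that the reference beads don't recover can't measure relative recovery, and learning why wouldn't change the purchase.

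Could labeling vary between tests? Every aliquot comes from one frozen preparation, so expression and biotin exposure are already fixed. Could a saturated blot hide a poor lot? The signal is consistent and within the linear range, so I expect a real drop in recovery to show.

Is one protein too narrow a test? It won't describe every property of the beads, including their maximum capacity. But capture uses the same biotin and streptavidin interaction for every labeled protein. Keeping an antibody that gives a blank eluate lane would add little. The ligase-only control has already addressed background binding in this assay.

I'm confident that CP148 suits this comparison. Yes, place the order and drop γ-tubulin from the panel without further experiments.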